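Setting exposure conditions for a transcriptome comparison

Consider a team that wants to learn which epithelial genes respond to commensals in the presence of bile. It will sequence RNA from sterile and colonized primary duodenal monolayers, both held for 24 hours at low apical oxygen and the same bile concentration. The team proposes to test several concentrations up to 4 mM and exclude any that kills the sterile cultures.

Under low oxygen, bile can kill sterile duodenal monolayers at a dose that colonized ones tolerate. Screening in sterile wells therefore misleads when only the colonized cultures need to survive. Here, however, the sterile wells are an experimental arm and must yield usable RNA. Sequencing dying cells would confound the response to bacteria with cell death.

The proposed rule is correct. The team should check live/dead staining and permeability in both arms under low oxygen, select a concentration that both tolerate, and reject any that kills the sterile wells, including 4 mM.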